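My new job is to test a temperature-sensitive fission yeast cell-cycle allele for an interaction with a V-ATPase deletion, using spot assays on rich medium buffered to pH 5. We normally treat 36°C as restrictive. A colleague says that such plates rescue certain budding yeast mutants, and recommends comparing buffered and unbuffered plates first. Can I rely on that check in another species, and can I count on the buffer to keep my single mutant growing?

A rushed reading could label a growing single mutant a revertant, or dismiss a sick double mutant as ordinary heat sensitivity. In budding yeast, glc7-12 and rsp5-1 both grow at 37°C on pH 5 rich medium, while their doubles with vma2Δ barely grow. My fission yeast allele might be rescued too, but two alleles in another species are too little to count on.

The comparison itself is dependable, since it asks directly how my strain behaves on my plates. I'll spot ten-fold dilutions of mutant and wild type on our rich medium with and without buffer, and incubate at 25°C and 36°C for at least three days. Mutant growth at 36°C only with buffer means suppression. Whether the protein works normally would take a separate assay.

If the single mutant grows, I'll spot independent doubles, isolated at 25°C, beside wild type and both singles on shared pH 5 plates at both temperatures. If it fails, it would hide any further defect, so I'll test the interaction at a lower temperature where it still grows.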